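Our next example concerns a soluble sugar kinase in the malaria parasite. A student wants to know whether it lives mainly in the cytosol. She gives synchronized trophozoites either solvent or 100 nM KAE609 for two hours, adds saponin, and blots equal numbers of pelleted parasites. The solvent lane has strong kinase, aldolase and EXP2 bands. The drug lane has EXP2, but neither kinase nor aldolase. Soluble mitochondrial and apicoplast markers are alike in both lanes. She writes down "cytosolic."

Should we send her back to use more drug? Recall when that matters. KAE609 makes cholesterol build up in the parasite's plasma membrane, letting saponin open it, but proteins do not all get out equally well. At 100 nM, aldolase may be gone while part of another cytosolic enzyme stays behind and passes for an organellar pool. Anyone interpreting a leftover band should therefore compare solvent, 100 nM and 1 µM for two hours, and judge by the highest dose.

Now look at her drug lane. There is no leftover kinase band. Too little drug causes false retention, and she has no retention to explain. Her own target has shown that the dose was sufficient.

So we read the blot in the ordinary way. Divide kinase by EXP2 in the treated pellet, then divide by the same ratio for solvent. The answer is zero within detection. EXP2 shows that she recovered the parasites, and the luminal markers show that the organelles held their contents. Her conclusion is supported, and she can move on.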